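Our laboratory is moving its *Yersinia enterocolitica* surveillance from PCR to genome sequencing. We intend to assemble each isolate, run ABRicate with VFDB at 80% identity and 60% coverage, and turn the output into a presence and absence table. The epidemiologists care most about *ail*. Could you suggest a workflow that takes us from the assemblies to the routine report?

Before converting any missing hit into "absent", prove that the pipeline finds *ail* in your species. Those settings can return no hit for any true carrier, although other virulence genes and *Y. pseudotuberculosis ail* are detected. A divergent reference is the suspected cause, and database versions may differ, so test your installation.

1. Read the source organism of its *ail* entry.
2. Sequence a PCR-confirmed carrier of biotype 2/3 or 4 and process it exactly like a sample. This is the essential step, because a failure makes all your negatives uninformative.
3. Annotate the assemblies with Bakta and compare candidates with a *Y. enterocolitica* reference to distinguish Ail from OmpX.
4. For routine screening, add that same-species gene to the database. Set thresholds using known positives and negatives, since merely lowering them may admit relatives.
5. Flag any isolate that has *ystA* or virulence plasmid genes without *ail* for review.

Report "carriage undetermined" until the controls pass. After that, release confirmed counts together with the method, database version, cutoffs and control outcomes.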